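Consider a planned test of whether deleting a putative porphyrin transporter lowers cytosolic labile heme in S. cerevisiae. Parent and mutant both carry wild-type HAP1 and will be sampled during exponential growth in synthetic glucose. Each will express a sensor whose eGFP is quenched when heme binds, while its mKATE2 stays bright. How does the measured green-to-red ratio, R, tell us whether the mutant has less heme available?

With a fraction f of sensors bound, R = (1 − f)R_empty + fR_full, so f = (R − R_empty)/(R_full − R_empty). Occupancy cannot fall by more than its starting value. The usual sensor, HS1-M7A, starts at 20-60% in Hap1-defective S288C, but functional Hap1 often leaves it below 10% without heme deficiency, and sometimes at 40%. Therefore calibrate both M7A and HS1 in the parent against heme-depleted and hemin-saturated cells. Keep M7A if it clears both limits beyond noise. If only HS1 is well loaded, its advantage remains an inference, so use it after confirming that it detects partial succinylacetone depletion.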